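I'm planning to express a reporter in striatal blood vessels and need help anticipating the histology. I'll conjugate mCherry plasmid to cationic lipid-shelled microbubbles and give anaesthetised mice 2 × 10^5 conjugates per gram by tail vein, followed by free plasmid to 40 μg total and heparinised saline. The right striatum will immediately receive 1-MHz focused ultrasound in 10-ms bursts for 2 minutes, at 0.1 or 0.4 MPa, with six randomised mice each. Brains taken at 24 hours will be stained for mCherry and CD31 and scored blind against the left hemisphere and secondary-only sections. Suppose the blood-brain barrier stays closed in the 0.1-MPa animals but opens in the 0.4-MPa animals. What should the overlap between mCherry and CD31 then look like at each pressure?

The natural expectation is that a closed barrier confines plasmid to the vessel lining, giving high overlap with CD31, while an open barrier lets it reach other cells and lowers the overlap.

That could change if binding DNA made the bubbles so unstable or so different in size that they no longer reached the striatum or responded to ultrasound. However, plasmid adsorbs as a thin surface layer, and loaded cationic bubbles remain acoustically active. You also sonicate immediately, and both groups get the same conjugates. A modest change might shift the pressure needed for opening, but your barrier outcomes already include that shift, and opening at 0.4 MPa shows that responsive bubbles arrived.

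So the expectation holds. At 0.1 MPa, the great majority of mCherry-positive cells should be CD31-positive and trace vessels, although many vessels will be unlabelled. At 0.4 MPa, endothelial labelling should persist but form a smaller share, with mCherry also in nearby CD31-negative cells such as pericytes, astrocytes and some neurons. The left hemisphere should be essentially negative.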